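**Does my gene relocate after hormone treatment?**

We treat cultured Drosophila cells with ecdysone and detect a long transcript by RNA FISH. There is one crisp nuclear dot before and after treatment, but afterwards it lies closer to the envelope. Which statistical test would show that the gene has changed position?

**Best answer**

A lone RNA dot can lie away from its gene, so any test on these data concerns only RNA position. Preserve the RNA signal with tyramide, denature, and label the locus by DNA FISH in another colour. In both conditions, measure the 3D distance from each dot to its nearest locus. If they consistently coincide within your resolution, roughly 1 µm, compare the DNA positions. If many are separated, stop using the dot as a gene marker. Evidence for such separation is narrow, so only this check settles your case.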